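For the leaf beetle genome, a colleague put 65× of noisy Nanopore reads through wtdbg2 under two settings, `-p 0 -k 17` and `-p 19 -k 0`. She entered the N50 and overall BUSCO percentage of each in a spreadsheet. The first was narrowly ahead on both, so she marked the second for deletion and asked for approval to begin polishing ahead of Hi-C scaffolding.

These drafts arise from different overlap searches, one seeded with ordinary k-mers and one with homopolymer-compressed k-mers. Each can therefore contain genes and joins that the other lacks, which her spreadsheet cannot show. Before deleting anything, she should list the BUSCO genes complete only in the second draft and align the two to look for bridged breaks. If they complement each other, she should combine them in quickmerge, with the first as query. The result should go forward if it improves completeness and contiguity over both equally polished inputs, with plausible size and little extra duplication.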